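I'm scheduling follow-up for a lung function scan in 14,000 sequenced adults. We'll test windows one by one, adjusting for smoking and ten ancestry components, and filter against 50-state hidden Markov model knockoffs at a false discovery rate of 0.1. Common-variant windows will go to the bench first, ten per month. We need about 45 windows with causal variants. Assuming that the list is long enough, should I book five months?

Reviewers will ask about stratification, which knockoffs alone don't remove, but your ancestry components cover that. Your calendar depends more on an error rate that comes from comparing separately tested, correlated candidates with simulated counterparts. A candidate with no effect still scores well when it is correlated with one that has an effect. If its counterpart has less of that correlation, the real one keeps winning, and the method sees fewer mistakes than it makes.

Five months assumes that 45 of 50 windows are real. If null windows are riding on nearby lung function variants more than their knockoffs are, your booking will end before you reach 45.

With marginal p-values, hidden Markov model knockoffs can exceed the stated rate, probably in just this way. The recommended 50 states don't prevent it, and common variants are affected along with rare ones. I can't tell you how many months to add, because there is no general multiplier.

Use sequential regression knockoffs, which stay within the target in simulation, and generate five sets jointly. Before booking, put the generator and your window test through hundreds of traits simulated on your genotypes, with known causal variants and realistic effects. Permuted traits won't serve, as they have no signal to spread. Average the fraction of selected windows without a causal variant, counting empty selections as zero. If it is about 0.1 or below, five months is a fair rough estimate. If it is higher, divide 45 by one minus that fraction, and book for that many windows.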